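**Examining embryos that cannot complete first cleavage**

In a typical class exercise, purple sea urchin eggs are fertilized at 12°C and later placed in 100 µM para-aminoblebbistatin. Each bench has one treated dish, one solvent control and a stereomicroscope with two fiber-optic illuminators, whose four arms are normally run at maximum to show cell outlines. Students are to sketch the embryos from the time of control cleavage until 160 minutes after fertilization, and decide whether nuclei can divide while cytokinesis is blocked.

The four light guides at maximum brightness are the feature of this bench that matters most. Just 5–7 minutes beneath them can restart cytokinesis in embryos still bathed in the inhibitor, even though it is known as a photostable compound. A student who sketches continuously from one dish may watch it furrow and even reach two cells. Recovery is probably so quick because clusters of myosin, actin, septin and anillin are already in place at the equator.

Arrange the exercise so that the treated stock never reaches the stage.

1. Prepare the 100 µM solution by pipetting stock into rapidly vortexing calcium-free seawater.
2. Add the embryos roughly 60 minutes ahead of expected cleavage.
3. Wrap the dish in foil at once and return it to 12°C, away from the lamps.
4. Watch the control dish to learn when cleavage occurs.
5. For each sketch, remove 200–300 µL of treated culture, take a quick photograph with low transmitted light, and discard the drop. Draw from the photograph.
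6. If nuclei are to be stained, fix embryos straight from the wrapped dish in subdued light.

Properly arrested embryos may lengthen, flatten at the equator or pinch slightly about 20–30 minutes after the controls cleave. They eventually contain two nuclei, since nuclear cycles continue with a delay.

The class can finish by releasing the block deliberately. At 140–160 minutes, once the controls have divided, photograph a small sample, light it at full strength for 5–7 minutes and photograph it again. Record furrowing and complete division as separate outcomes, alongside those of wrapped siblings at the same temperature.

Instructors should rehearse several exposure times and measure any warming. The effect is known qualitatively from this one species, and neither the minimum light dose nor the share of embryos that finish dividing is established. Light apparently inactivates the drug, but a contribution from heat remains possible.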